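Measurements that rely on one fallible step tend to make the same mistake. Two drugs tested on neurons can both indicate that a calcium rise comes wholly from internal stores, although calcium is also entering from outside. Both are assessed in cell bodies, and the entry probably happens along the branches.

Two stains of a blood culture can likewise both appear empty, only for yeast to grow later. Each examines a tiny drop, which sparse or clumped cells may simply miss. In both examples, the second look is as restricted as the first.

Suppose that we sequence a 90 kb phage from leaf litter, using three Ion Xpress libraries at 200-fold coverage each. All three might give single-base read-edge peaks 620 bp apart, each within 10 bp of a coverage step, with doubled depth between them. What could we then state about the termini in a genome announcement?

All this support comes through one preparation method, and anything the method omits is omitted every time. The sequenced fragments correspond to the cell body or the drop, and the peaks and steps to the paired drugs or stains. The resemblance is one of logic only. If terminal DNA is poorly represented, 620 bp will be a consistent underestimate.

The result would support a direct terminal repeat probably at least 620 bp long. Even sharp, repeatable Ion Torrent peaks can lie about 75 bp inside a terminus. That figure rests on few genomes, has no known cause, and is neither a limit nor a correction.

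1. Label both positions approximate, noting that either could lie roughly 75 bp further out.
2. Design outward primers within the repeat, 150–250 bp from each peak. One correct end does not validate the other.
3. Sanger-sequence virion DNA well beyond both predictions.
4. Locate the halving of signal and the untemplated A, and record the preceding base.
5. Announce an exact length only from these confirmed ends.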